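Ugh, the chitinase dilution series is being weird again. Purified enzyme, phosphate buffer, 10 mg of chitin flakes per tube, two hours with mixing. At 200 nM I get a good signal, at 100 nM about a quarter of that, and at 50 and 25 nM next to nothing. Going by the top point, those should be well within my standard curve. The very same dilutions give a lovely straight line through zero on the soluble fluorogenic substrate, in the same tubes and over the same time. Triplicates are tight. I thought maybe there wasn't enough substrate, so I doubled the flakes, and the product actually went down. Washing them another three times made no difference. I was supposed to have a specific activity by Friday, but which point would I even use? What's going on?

My best bet is that the flakes trap a fixed amount of enzyme on unproductive sites. Low doses get mopped up, only the excess works, and more flakes trap more. Your soluble series clears the dilutions and tubes, and the extra washes argue against a leachable inhibitor. The runner-up is that the flakes adsorb product.

I wouldn't use any of those points yet. One afternoon should sort it out:

- Repeat the series with and without 0.5 mg/ml BSA, preincubating the flakes in it for 30 minutes. Include BSA blanks, especially with a BCA assay. A straighter line supports trapping. That dose may be too little to block the flakes, so if the line still bends, try 5 and 30 mg/ml on both substrates, provided your blanks stay usable.
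- Incubate a low product standard with enzyme-free flakes for two hours. If recovery is poor, run your standards with flakes too.
- Assay the supernatants on the fluorogenic substrate, subtracting a no-substrate blank. Depletion shows binding, though normal chitin binding counts too.

If BSA works, keep it in and use the slope across the proportional range, checking that one hour gives half the product. If not, try 2 mg of flakes or switch to colloidal chitin at about 5 mg/ml.

For Friday, you can already report a specific activity on the soluble substrate. If you need a flake figure, run 150 to 400 nM and report any linear slope as an apparent activity, stating the threshold and chitin loading.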